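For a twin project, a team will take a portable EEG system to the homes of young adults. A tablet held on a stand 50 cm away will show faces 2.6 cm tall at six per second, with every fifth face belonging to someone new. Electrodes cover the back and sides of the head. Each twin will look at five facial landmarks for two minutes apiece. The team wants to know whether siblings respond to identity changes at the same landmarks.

Question 1. What should change before the first home visit, and why?

The faces must grow. Their angular height is 2 × arctan(height/(2 × distance)), currently about 3°. Such images evoke so little identity activity that only about a seventh of adults would show significant responses at every landmark. Twins could then disagree through noise alone. Use at least 5.9 cm, giving about 6.7°, where the gain in detection flattens out.

Question 2. Could the team keep the small images and simply have everyone look at the center?

No. Central gaze does not restore the lost signal, and something like half the twins could still go undetected. Small images also give no assurance that landmarks become equivalent. A healthy peak at the presentation rate would settle nothing, because it appears at either size.

Question 3. What if a visit leaves time for only one landmark?

Show the enlarged faces with fixation just under the nasion, expecting about six in seven people to reach significance. This cannot reveal landmark preferences, and support for that spot is limited. Check detection on the portable equipment beforehand, and try other landmarks before describing any twin as a weak discriminator.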